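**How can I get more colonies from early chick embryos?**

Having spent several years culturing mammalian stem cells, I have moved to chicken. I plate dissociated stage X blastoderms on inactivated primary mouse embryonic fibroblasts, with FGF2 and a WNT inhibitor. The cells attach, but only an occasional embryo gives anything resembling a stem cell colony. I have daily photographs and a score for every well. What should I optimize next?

Most people would turn up the FGF2 or borrow the mouse 2i cocktail. Both backfire here: 10–20 ng/mL FGF2 makes the cells harder to passage, while PD0325901 and CHIR-99021 each lower colony formation. A second WNT inhibitor will not fix things by itself either.

The change that counts is replacing your primary fibroblasts with the STO line. In this medium, that can take you from about one embryo in ten to a large majority.

Arrest STO with mitomycin C at 10 µg/mL for two hours, wash, and plate on 0.1% gelatin the day before dissection. Seed one area pellucida per well of a 24-well plate, using 4 ng/mL FGF2 plus both IWR-1 and XAV-939. Replace the medium every day, and split with Accutase onto new STO on day two or three.

Primary preparations vary and this preference has not been widely replicated, so run both feeders side by side and compare the fraction of embryos giving colonies. Even good cultures will probably fade after several passages.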